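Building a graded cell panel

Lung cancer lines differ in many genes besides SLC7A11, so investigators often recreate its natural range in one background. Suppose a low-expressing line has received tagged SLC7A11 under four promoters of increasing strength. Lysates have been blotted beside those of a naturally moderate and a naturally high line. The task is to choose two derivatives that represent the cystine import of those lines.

Assign derivatives by measured transport. Assay radiolabelled cystine uptake in all lines together, unstressed and within the linear range. Divide background-corrected counts per cell by the parental value, and pair each reference with the derivative that matches it. Expect that derivative to have the stronger band, even in the moderate pair. Blots include protein that never reaches the membrane, and introduced SLC7A11 probably competes with resident transporters for the trafficking partner SLC3A2. Equal bands therefore tend to undershoot. Because this observation rests on few tagged lines, no standard correction exists.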